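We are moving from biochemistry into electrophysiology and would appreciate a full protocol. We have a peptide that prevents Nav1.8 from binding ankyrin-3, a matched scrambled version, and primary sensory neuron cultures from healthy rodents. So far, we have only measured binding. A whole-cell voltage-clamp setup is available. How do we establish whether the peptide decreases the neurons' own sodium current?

The essential step is to sensitize the neurons between peptide treatment and recording. Ankyrin-3 probably protects newly delivered channels from internalization, and without that delivery a functional peptide will appear to do nothing.

1. Run a pilot, since the evidence base is small. Confirm that the stimulation in step 4 increases conductance in scramble-treated cells. Total sodium conductance, measured without tetrodotoxin, should about double. The resistant portion may grow by only a fifth to a half. Also establish a nontoxic peptide concentration under stimulation.
2. Allocate most cells to stimulated peptide and stimulated scramble, with smaller resting groups for each. For 80% power in one comparison, use 16 × (SD/difference)² cells per group. Multiple comparisons require more. Decide now on the smallest effect that matters.
3. Start peptide or scramble treatment 24 hours before recording.
4. **Directly before recording, incubate each coverslip assigned to stimulation with 250 µM 8-Br-cAMP for 30 minutes at 37°C.** Offset the start times and keep sessions brief and equal, as the response may fade.
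5. Patch neurons smaller than 30 µm in sodium-isolating solutions containing 500 nM tetrodotoxin. Interleave controls on the same day.
6. Compensate series resistance by 60–80%. From −70 mV, deliver 100 ms pulses spanning −60 to +60 mV in 10 mV increments.
7. Compute Gmax = Imax/(Vtest − Vrev). Here Imax is peak current density, Vtest is the voltage producing it, and Vrev is the sodium reversal potential of your solutions.
8. Verify sensitization in the controls, then compare the stimulated groups, adjusting for culture. Accept activity if the confidence interval shows a decrease, without demanding that it match a published size. Reject the preparation only if a valid assay rules out your minimum effect, and otherwise repeat.
9. Inspect the resting groups. A decrease there is unexpected and calls for tests of toxicity or direct channel block.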